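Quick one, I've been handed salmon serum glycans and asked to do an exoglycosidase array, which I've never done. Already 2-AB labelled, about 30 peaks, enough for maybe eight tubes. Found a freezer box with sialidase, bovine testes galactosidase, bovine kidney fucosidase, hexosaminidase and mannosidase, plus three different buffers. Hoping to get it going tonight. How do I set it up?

Set up parallel overnight digests, adding one more enzyme to each tube. I'd use seven aliquots and keep the eighth for repeats:

- Tube 1 gets buffer only.
- Tube 2 gets sialidase.
- Tube 3 gets sialidase and galactosidase.
- Tube 4 gets those two plus fucosidase.
- Tube 5 gets those three plus hexosaminidase.
- Tube 6 gets all five enzymes.
- Tube 7 gets mannosidase alone, to find oligomannose peaks.

Dry the aliquots, add 1 µL of each required enzyme (2 µL for galactosidase and mannosidase), and make up to 20 µL with a final 50 mM sodium acetate, pH 5 to 5.5. Use whichever buffer is closest throughout, and check amounts against the datasheets, as stocks vary. Jack bean mannosidase benefits from zinc, so use its own buffer for tube 7.

Incubate at 37 °C for 16 to 18 hours. Remove enzymes with prerinsed 10 kDa filters, dry, and run by HILIC with a dextran ladder. Expect losses of roughly 0.8 to 0.9 glucose units per galactose or mannose, and 0.5 per GlcNAc or core fucose. Bovine kidney fucosidase can carry trace hexosaminidase, so a minor peak that first moves in tube 4 may have lost GlcNAc. Check its mass before calling it fucosylated.

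Salmon sialic acids are often O-acetylated and can digest slowly, so treat the spare with mild base and repeat the sialidase if peaks persist. If you have labelled IgG glycans, digest some alongside to check those freezer enzymes.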